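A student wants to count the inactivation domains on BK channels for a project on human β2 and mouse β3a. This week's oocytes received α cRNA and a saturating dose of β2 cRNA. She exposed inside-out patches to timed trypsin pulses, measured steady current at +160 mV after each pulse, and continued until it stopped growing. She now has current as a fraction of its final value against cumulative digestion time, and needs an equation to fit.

A channel keeps inactivating as long as at least one of its inactivation domains survives. Suppose trypsin removes each domain independently, with time constant τ. A domain survives to time t with probability exp(−t/τ), so it is gone with probability 1 − exp(−t/τ). A channel with n domains carries steady current once all n are gone, which gives f = [1 − exp(−t/τ)]^n.

This argument assumes that all the domains are alike. When human β2 and mouse β3a are coinjected, survival must be weighted by their shares in the channels, and those differ from their shares in the pipette. β2 dominates an equimolar mix. Such experiments need a 4- to 24-fold β3a excess and one fitted advantage, s, that converts injected amounts into the β2 share sQ2/(sQ2 + Q3).

These oocytes received β2 as their only β subunit. With Q3 equal to zero, that share is one whatever s may be, so there is no competition to calibrate.

The student should fit the ordinary expression with τ and n free. An exponent near four supports full occupancy.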